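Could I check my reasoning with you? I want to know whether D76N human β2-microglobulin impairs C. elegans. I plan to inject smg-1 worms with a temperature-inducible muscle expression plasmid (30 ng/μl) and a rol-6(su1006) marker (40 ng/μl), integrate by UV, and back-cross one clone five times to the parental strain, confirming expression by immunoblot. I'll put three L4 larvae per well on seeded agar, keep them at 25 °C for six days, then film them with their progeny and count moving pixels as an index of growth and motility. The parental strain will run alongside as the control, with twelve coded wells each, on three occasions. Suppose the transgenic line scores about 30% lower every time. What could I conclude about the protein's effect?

Let me start with what differs between the two sets of wells. One strain makes D76N β2-microglobulin, but it also carries rol-6(su1006), has a large array inserted somewhere in its genome, and descends from an irradiated animal. The parental strain has none of these. Could they cost you 30% without any help from the protein?

Five back-crosses should remove roughly 97% of unlinked mutations, so those worry me little. But you select for the array at every cross, which keeps the insertion site and any nearby damage. With one clone, you can't separate those from the transgene.

The marker worries me most. Rollers twist and travel in circles, and your readout depends on movement. Also, six days at 25 °C covers about two generations, so a modest delay or smaller brood caused by the marker or insertion would compound into noticeably fewer moving pixels. A 30% gap is well within reach. Coding and repeating the wells makes the measurement trustworthy, but these differences come along every time, and the immunoblot only tells you that the protein is present.

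I'd make control lines in the same smg-1 background with empty vector and the same amount of rol-6, and compare them with two or three independent D76N integrants. RNAi against the transgene in your existing line would also be useful, since it lowers the protein while leaving the insertion in place. Check that those worms still roll, then see whether their score recovers relative to control RNAi. To attribute anything to D76N specifically, you'd need wild-type β2-microglobulin expressed at a similar level.

As planned, you could conclude that this line scores about 30% below its parent, but you couldn't say that the protein causes any of that deficit.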